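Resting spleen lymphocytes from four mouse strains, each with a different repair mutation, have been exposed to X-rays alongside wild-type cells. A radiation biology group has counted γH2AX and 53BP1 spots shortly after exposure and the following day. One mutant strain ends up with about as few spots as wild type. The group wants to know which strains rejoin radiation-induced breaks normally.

**1. Can the strain with few spots be declared normal?**

It cannot yet. The spots are two readouts of a single signaling pathway, and a mutation may let both subside with the breaks still open. That strain could even be worse than one whose spots linger. Support for this comes from limited work in drug-treated cultures, so it needs checking in irradiated lymphocytes.

**2. How should the group check?**

Run neutral comets on all five strains, including the reassuring one. Choose a dose giving measurable, unsaturated tails, and repeat the staining at that dose. Sample immediately and after 24 hours, in at least three independent preparations. Subtract the matched sham mean tail moment, compare strains by the late excess, and divide late by initial excess for the fraction left. Irradiated lymphocytes die readily, so keep apoptotic comets separate.

**3. How are the outcomes interpreted?**

Lasting tails without spots suggest unmarked breaks, which fragment counts in prematurely condensed chromosomes can confirm. Loss of both supports rejoining, although breaks below the comet's detection limit may remain.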